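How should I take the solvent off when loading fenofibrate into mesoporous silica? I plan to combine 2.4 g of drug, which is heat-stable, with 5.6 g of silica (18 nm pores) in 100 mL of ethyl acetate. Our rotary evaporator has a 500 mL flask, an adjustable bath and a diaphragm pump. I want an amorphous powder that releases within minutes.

Best answer: Most people would fret about cooking the drug, but yours tolerates heat.

Think instead about the fact that your solute has somewhere to go while its solvent is disappearing. Most solids are less soluble in the cold, so a cool solution saturates sooner and can crystallize before the solute arrives. That is probably why fenofibrate evaporated at the customary 40 °C under vacuum keeps some crystals and releases markedly more slowly. You could end up blaming a perfectly good silica.

Evaporate at the solvent's atmospheric boiling point, 77 °C for ethyl acetate. Vent the system, rotate at about 50 rpm and continue until no liquid is visible, allowing up to 30 minutes. A hot bath with the pump running won't do, because pressure sets the temperature of a boiling liquid. Only afterwards go below 10 mbar for 30 minutes, and check residual solvent. If you're tempted to use less drug, get the temperature right first.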